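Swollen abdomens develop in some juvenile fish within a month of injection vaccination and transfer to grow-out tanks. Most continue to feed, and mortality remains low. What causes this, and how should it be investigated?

The likeliest cause is vaccine-induced peritonitis, particularly with oil adjuvants, though water-based CpG vaccines may also cause temporary fluid buildup in rainbow trout. Next come infection from contaminated injections or transfer stress, then overfeeding or, in salmonids moved to seawater, a water-filled stomach.

Fast the fish for 48 hours, which resolves simple gut fill, then necropsy about ten swollen and five normal ones. Adhesions, melanin and vaccine droplets suggest a vaccine reaction. Record fluid, pigment and adhesions separately, since the adhesion-based Speilberg score can stay low despite a reaction. Cloudy or bloody fluid can reflect infection or sterile inflammation, so culture kidney and fluid aseptically. Compare prevalence by vaccine batch, operator and tank.

Mild vaccine reactions need only monitoring, with dose, fish size and temperature reviewed before the next round. Infection calls for veterinary treatment and cleaner injection equipment, while stomach distension usually improves with smaller meals or a diet change.

Fix tissues in formalin and freeze kidney at necropsy, so histology and viral PCR remain available if findings are inconclusive.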